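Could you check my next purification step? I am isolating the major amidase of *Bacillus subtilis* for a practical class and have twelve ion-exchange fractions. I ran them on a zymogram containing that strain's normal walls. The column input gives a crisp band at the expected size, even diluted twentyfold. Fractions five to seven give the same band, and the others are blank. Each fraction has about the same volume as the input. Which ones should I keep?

A zymogram registers cutting only when wall material is lost. Weak enzymes can therefore escape notice on normal walls, which is when a less cross-linked derivative of the same strain becomes useful. Your amidase clears these walls even after substantial dilution, so that concern does not apply, and the blank fractions probably contain little active amidase. Keep fractions five to seven. Check their purity on a protein-stained gel, pool the clean ones, exchange them into storage buffer, and confirm that the pool digests walls in suspension.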